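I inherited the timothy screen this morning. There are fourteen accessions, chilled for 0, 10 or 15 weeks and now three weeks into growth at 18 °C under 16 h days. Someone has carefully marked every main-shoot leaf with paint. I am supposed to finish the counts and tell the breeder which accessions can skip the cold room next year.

What would equal counts tell me? Very little, since timothy often keeps the same leaf number even when cold greatly hastens heading or is essential for it. I would have to write "undetermined."

So I need heading dates and proportions through about day 100, plus tiller types, dissecting doubtful stems because elongation can be vegetative. An accession is unresponsive only if unchilled plants head as quickly and completely as chilled ones. I will put "at 16 h" beside every verdict, since a northern type needing cold here might flower without it at 20 h.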